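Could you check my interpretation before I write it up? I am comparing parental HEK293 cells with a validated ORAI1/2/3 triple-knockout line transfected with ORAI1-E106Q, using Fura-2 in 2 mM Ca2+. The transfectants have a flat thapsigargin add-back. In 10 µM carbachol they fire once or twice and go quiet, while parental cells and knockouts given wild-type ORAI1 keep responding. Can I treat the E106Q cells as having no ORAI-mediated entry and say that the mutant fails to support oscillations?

Yes, you can. A flat add-back can mislead when a pore mutant is expressed alongside native ORAI subunits, because incompletely silenced channels may admit enough unseen Ca2+ to maintain spiking. Your host cells lack all three isoforms, so there are no functional subunits left to conduct. The opening spikes are expected from stored Ca2+.

Go ahead with the ordinary comparison. Report response classes per coverslip and frequency among oscillators for the three groups, show the add-backs alongside, and conclude that E106Q does not restore sustained oscillations.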